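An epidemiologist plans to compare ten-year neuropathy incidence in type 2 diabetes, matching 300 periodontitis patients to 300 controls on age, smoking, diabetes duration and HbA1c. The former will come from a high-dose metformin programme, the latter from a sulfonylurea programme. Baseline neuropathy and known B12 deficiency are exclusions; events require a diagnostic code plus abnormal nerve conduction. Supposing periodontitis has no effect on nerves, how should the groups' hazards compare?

If periodontitis has no effect on nerves, equal hazards require the groups to be alike in the other causes of neuropathy. Matching covers several important ones, but every periodontitis patient comes from a high-dose metformin programme and every control from a sulfonylurea programme. Any difference caused by treatment will be assigned to periodontitis.

Metformin reduces vitamin B12 absorption, increasingly so with dose and duration. Liver stores delay deficiency for years, so excluding known deficiency at baseline removes neither undiagnosed cases nor those arising during a decade of treatment. B12 deficiency can cause a distal axonal neuropathy that is readily coded as diabetic. Requiring abnormal nerve conduction confirms nerve damage but does not reliably distinguish the two causes.

The size of the effect matters, since most people with low B12 do not develop neuropathy from it. As a rough illustration, if 20% of controls develop neuropathy and metformin adds three to six percentage points, the hazard ratio would be about 1.2 to 1.35. An excess of that order is plausible with prolonged high doses, although 300 pairs might not establish it statistically. Routine B12 monitoring and replacement would shrink it. Poorer glycaemic durability on sulfonylureas could offset some of it, but that depends on how treatment is escalated and cannot be relied on to cancel the bias.

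The periodontitis group should therefore show a modestly higher hazard, probably emerging in the later years, despite periodontitis having no effect. Adjustment cannot separate exposure from programme when the two coincide completely. Both periodontitis patients and controls should be recruited within each programme and matched on metformin dose and duration, with B12, supplementation and HbA1c tracked during follow-up.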